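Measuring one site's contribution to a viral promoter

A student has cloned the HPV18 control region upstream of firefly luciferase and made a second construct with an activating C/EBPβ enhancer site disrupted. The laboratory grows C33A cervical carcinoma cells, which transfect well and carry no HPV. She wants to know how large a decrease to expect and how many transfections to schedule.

In C33A she should expect a mutant/wild-type ratio near 1, although the same mutation can lower activity about fourfold in HeLa or primary keratinocytes. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ, which may explain the difference. Planning around a customary twofold decrease would therefore waste transfections.

First establish that the host supports activation through the site. Immunoblot for both ATPases and for the activating LAP and inhibitory LIP isoforms of C/EBPβ. Then pilot both constructs in C33A and HeLa, including a known activating-site mutant. Overexpressed LAP cannot replace this control, because it stimulates the promoter even in C33A.

Titrate 25 to 200 ng of reporter per well in 96-well plates against fixed Renilla plasmid. Within each line, divide the mutant's area under the normalized curve by the wild type's. For 80% power at two-sided 5%, schedule about 8(s/d)² + 2 independent experiments, where s is that line's pilot standard deviation of log2 ratios and d is the log2 effect sought.

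Findings differ between laboratories, so let your own pilot decide the host.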